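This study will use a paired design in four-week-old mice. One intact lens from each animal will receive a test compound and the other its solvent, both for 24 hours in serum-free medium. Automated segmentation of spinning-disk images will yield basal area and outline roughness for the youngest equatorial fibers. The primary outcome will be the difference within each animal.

Pairing cannot correct a distortion shared by both lenses, and unsupplemented culture replaces hexagonal bases with irregular, protrusive ones. Both lenses will therefore receive 1 ng/mL FGF2. Explant doses will be avoided because 5–25 ng/mL already tightens tip packing.

Since 1 ng/mL suppresses normal protrusions too, any claim of protrusion reduction will rest on additional pairs without FGF2. Solvent controls will be compared by zone with freshly fixed littermate lenses. If their youngest fibers match, paired differences will be analyzed. If spikes remain, we will first repeat with fresh FGF2 stock.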